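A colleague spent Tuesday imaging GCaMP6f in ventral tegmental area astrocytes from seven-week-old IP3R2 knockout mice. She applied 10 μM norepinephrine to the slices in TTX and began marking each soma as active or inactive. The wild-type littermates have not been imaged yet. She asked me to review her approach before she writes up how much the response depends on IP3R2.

She should confirm wild-type responses first. This dose can recruit nearly every soma, but labs disagree for unknown reasons, and even 40 μM may do nothing obvious. If hers stay flat, hippocampal astrocytes provide a positive control.

Her scoring could also hide the effect, because most knockout somata may still respond, with plateaus about a third as high as wild-type oscillations. She should calculate (F − F0)/F0 from a pre-drug baseline and compare maximum, area and shape over the first response minute. Knockout evidence is thin, so her own traces must decide.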